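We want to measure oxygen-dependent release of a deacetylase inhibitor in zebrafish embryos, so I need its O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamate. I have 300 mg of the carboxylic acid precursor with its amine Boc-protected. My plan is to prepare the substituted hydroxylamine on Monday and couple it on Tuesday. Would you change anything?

Yes, reverse the order, because that hydroxylamine is too unstable to rely on. Make the Boc-protected hydroxamic acid using carbonyldiimidazole and hydroxylamine hydrochloride. Deprotonate it with NaH in dry DMF (−5 °C, 20 minutes), add the chloromethyl nitroimidazole, and allow 18 hours at room temperature. Try a small portion first, with 1.0–1.1 equivalents each of base and chloride. Oxygen alkylation should predominate, giving around 70–85%, but verify the linkage by carbon NMR before deprotecting. The chloride is a potent alkylator, and NaH/DMF can run away, so stay small and never heat.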